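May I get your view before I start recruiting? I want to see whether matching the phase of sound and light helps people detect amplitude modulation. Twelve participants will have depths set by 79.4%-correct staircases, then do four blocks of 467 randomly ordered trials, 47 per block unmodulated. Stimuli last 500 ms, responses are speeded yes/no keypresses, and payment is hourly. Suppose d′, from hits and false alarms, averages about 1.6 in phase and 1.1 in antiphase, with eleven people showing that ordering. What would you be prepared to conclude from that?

Imagine we reached the wrong conclusion even though the staircases converged nicely. Where could it have happened? The staircases cannot see how people use the response keys in the main task, where 90% of trials are modulated and errors cost nothing. Someone could press "present" throughout and be right nine times in ten.

But that person would have equal hit and false-alarm rates, giving d′ near zero in both conditions. To reach 1.6 and 1.1, people must be discriminating. A milder lean towards yes is likely, and we can accommodate it: even with 50% false alarms, those values correspond to hit rates of roughly 95% and 86%. Trouble would begin if hits crowded against 100%, so that ceiling corrections determined the scores, which the raw rates will readily show.

Could bias create the difference instead? With random ordering, people cannot set a separate criterion before each phase condition. We also have 188 unmodulated trials each, and their shared false-alarm term cancels when we subtract the two d′ values. Indiscriminate pressing would dilute the difference, and it has no way to favour one phase in eleven of twelve people, an ordering with a two-sided chance probability of about 0.006.

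We can go ahead and recruit. Given that result, we would conclude that modulation is detected better in phase than in antiphase, by about 0.5 d′ units under these conditions. Saying whether matching helps, antiphase hinders, or both would take an additional baseline, such as modulation in one sense alone.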